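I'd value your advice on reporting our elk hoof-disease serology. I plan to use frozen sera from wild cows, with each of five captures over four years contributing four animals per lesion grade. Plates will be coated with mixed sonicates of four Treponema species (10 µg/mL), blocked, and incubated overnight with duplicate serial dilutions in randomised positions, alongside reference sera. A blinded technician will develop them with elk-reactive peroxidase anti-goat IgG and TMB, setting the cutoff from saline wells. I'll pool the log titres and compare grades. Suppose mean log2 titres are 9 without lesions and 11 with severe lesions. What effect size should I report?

I start with the scale: mean log2 titres of 9 and 11 correspond to geometric mean titres of 512 and 2,048, assuming these are logs of reciprocal dilutions. Five captures with four animals each give me 20 animals per grade.

Could differences between captures produce that gap? Season, exposure or freezer time might shift a whole session by a dilution or more. But every capture supplies the same share of each grade, so even a large shift cancels from the difference. It adds scatter, which I can remove by including capture as a blocking factor. Frozen IgG is also generally stable over four years.

I also wonder about the saline cutoff, because those wells omit the background binding of serum. That can inflate absolute titres, but a shared proportional inflation cancels in the ratio. To explain the whole gap through non-specific binding, severely affected animals would need roughly four times as much of it. Chronic inflammation can raise total IgG, but I would expect a rise of tens of percent, perhaps twofold at the outside. Saturation at the concentrated end matters little, since the titre is read where the signal fades, provided the series reaches that endpoint.

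For precision, if I assume a rough within-capture standard deviation of 1.5 log2 units, the standard error of the difference is about 0.47. The 95% interval would then be roughly 1 to 3 log2 units, or twofold to eightfold.

I would report a fourfold higher geometric mean anti-Treponema titre in severely affected elk than in elk without lesions, 2,048 versus 512, a difference of 2 log2 units. Calculate the actual interval on the log scale, with grade and capture in the model and one value per animal, then back-transform it. Describe it as an association between lesion grade and antibody binding to the mixed sonicate.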